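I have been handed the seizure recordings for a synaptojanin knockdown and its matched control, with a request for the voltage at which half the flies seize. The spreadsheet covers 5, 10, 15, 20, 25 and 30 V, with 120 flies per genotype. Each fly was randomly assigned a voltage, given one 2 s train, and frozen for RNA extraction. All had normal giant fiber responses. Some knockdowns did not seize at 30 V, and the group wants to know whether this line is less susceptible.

Can I take the failures at 30 V at face value? I would hesitate if those flies had climbed through the lower voltages first, because subthreshold trains can apparently suppress later seizures, to a degree that varies with genotype. Here, however, each fly received one train. A fly tested at 30 V had no earlier train to protect it, so there is no reason to request another cohort on a different schedule.

I will do the ordinary dose-response analysis. First I will tabulate and plot the fraction seizing at each voltage for each genotype. Then I will fit logit(p) = a + b × ln(V) to each, where p is the probability of seizing, and check the curves against the observed fractions. The half-seizing voltage is exp(−a/b). I will bootstrap flies within each voltage group to get intervals for both estimates and their ratio.

If the knockdown never reaches half seizing, I will report its midpoint as above 30 V without extrapolating. A clear rightward shift will support lower susceptibility.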